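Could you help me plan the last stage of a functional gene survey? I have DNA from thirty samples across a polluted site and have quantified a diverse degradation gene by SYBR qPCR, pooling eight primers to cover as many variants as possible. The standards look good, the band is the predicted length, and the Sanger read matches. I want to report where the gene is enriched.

Your eight pooled primers are paired with a dye that counts every double-stranded product. Unrelated genes could be inflating the totals while remaining too similar in length for the gel, and individually too rare for Sanger sequencing, to reveal.

Add uncontaminated samples from the site. Deep-sequence their products alongside high and low samples, and identify the reads against a general database. As a rough sensitivity check, scale each count by its share of target reads. Claim enrichment only where it still clearly exceeds background. If that share is low or the contrast disappears, redesign the primers.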